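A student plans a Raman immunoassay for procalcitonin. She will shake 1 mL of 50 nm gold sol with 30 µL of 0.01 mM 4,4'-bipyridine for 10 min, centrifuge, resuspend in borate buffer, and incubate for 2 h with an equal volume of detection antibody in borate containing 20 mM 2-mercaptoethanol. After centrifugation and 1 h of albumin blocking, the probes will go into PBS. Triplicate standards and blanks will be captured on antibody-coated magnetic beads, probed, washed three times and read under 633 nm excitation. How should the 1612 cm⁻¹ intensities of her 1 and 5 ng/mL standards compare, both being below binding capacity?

The 1612 cm⁻¹ band is strong only while bipyridine sits on the gold, held through a ring nitrogen. Antibody adsorption alone normally leaves enough reporter in place, but thiols bind gold much more strongly. Here, the probes spend two hours in 10 mM mercaptoethanol, roughly 30,000 times the original 0.3 µM bipyridine concentration. The thiol will displace the reporter, which is then discarded after centrifugation. It may also reduce antibody disulfides.

Both standards should therefore read close to the blank, without the roughly fivefold difference expected after blank subtraction. She should remove the mercaptoethanol by desalting the antibody into plain borate, then confirm that the finished probes retain the band.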